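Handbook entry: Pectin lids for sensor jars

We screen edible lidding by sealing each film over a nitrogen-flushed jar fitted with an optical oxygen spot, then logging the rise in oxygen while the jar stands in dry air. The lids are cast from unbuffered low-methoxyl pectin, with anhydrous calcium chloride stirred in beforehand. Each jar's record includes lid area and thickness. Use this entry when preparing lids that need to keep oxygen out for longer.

1. Replace each gram of chloride with 1.68 g anhydrous calcium propionate. This keeps calcium constant while changing the counter-ion, which can slow oxygen entry.
2. Confirm a casting pH of about 4.4–5.0. Chloride pulls it toward pectin's pKa, 3.5, where only half the carboxyl groups are charged. Propionate leaves more charged, probably allowing more calcium bridges.
3. Run replicate jars with equimolar chloride lids at your working humidity, because the benefit varies between laboratories.
4. Compare permeance multiplied by thickness, since a thicker lid slows oxygen regardless of the salt.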